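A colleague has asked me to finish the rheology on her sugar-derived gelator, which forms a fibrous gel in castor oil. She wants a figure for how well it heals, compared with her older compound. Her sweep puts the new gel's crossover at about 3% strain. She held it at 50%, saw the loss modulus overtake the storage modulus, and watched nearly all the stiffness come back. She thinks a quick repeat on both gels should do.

What would that repeat tell me? Fifty percent sounds drastic beside a 3% crossover, but flow needn't mean destruction. The fibres may just separate and reconnect. After several hundred percent, the same gel could lose most of its stiffness and stay soft, so I need to go there.

First I'll sweep both gels at 1 Hz to find a shared linear probe strain. On new samples I'll let G′₀ settle, then try 100%, 200% and onward to 700%, holding each for 3 minutes with 30 minutes of probing afterwards. I'll always calculate 100 × recovered G′ / G′₀, so earlier losses stay visible.

Could repetition alone cause a decline? Untouched samples at 100%, 700% and the halfway point of recovery should tell me. I'll give each four rounds of 10 minutes of shear and 50 of probing, with longer waits throughout if needed. Weak recovery earns an edge inspection and a roughened-plate repeat.

Few gels underpin the 700% figure, so I won't call it a threshold. She'll get mild and severe values, each with its conditions.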